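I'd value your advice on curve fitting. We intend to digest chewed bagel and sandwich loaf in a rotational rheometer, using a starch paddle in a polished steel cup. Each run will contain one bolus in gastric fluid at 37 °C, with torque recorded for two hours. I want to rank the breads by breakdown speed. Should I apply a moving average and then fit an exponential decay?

A fitted rate means little unless the torque follows breakdown, and a single doughy mass in a slick container gives reason to doubt that. Such a mass can orbit with the stirrer largely undisturbed, probably because breaking it takes an opposing surface.

This is a known difficulty in the Rapid Visco Analyser, and your cell looks similar enough to suspect it. A carried bagel bolus would disintegrate late, while its curve might mostly describe how it settled onto the paddle. Even an excellent fit could misrank the breads.

Stop a trial run early and look. If the bolus is riding, keep the full-sized paddle and add three thin vertical baffles to the wall, 120° apart. In the Analyser, 1 × 1 × 50 mm strips leave a gap of about 1 mm. Adapt them to your cup, check free rotation, and inspect again.

Then drop the moving average. Sample every second, treat the baseline as comparative viscosity, and separately note when brief spikes cease. They probably signal fragments catching at the baffles, so they should offer a qualitative ranking, which you can check by wet-sieving.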